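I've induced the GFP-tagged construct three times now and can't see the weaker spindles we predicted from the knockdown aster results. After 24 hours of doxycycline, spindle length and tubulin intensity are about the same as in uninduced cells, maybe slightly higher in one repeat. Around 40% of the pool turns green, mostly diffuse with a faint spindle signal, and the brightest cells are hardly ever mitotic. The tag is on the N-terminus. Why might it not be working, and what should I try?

Check the prediction first, since you may also be scoring cells with too little protein to show an effect.

1. If the prediction rests on asymmetric monoasters rescued by low-dose taxol, it could be backwards. Losing either a promoter or an inhibitor of assembly may give that pattern. Evidence is mixed, so check yours: chill control and knockdown cells on ice for an hour, rewarm, and measure spindle regrowth from time zero. Slower recovery suggests a promoter, so you wouldn't expect weaker spindles. Confirm with purified protein and tubulin.
2. Only 40% are green, and the brightest may be arresting or dying. Reanalyse your images cell by cell, plotting spindle length and tubulin intensity against GFP. A trend would justify sorting or cloning the pool. Then try a 6 to 12 hour induction with roughly 10 to 1,000 ng/ml doxycycline, and film overnight to see whether bright cells divide. Include a GFP-only control.
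3. The tag may be interfering, which would fit the faint spindle signal. Blot with an antibody to the protein to check that the fusion is full length and above endogenous levels. Compare its localisation with endogenous staining, and try a C-terminal tag or untagged protein with a separate fluorescent marker.
4. Overexpression needn't give the opposite of knockdown if a partner is limiting or the protein is inhibited in mitosis, and spindles can compensate for changes that asters reveal. Try the aster assay on induced cells as a screen.

After the reanalysis and regrowth test, try rescuing the knockdown with an RNAi-resistant version of the fusion. If it rescues, the tag is probably fine and extra protein may simply do little. If only untagged protein rescues, move the tag.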